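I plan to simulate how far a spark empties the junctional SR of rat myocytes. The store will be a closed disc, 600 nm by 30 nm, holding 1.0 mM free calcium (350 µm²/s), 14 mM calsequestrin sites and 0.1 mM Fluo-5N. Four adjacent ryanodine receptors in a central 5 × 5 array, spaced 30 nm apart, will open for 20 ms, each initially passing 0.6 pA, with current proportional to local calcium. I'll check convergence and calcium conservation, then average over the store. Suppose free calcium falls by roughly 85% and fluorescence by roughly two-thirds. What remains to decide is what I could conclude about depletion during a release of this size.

Let's start with the inventory. The disc holds about 8.5 attolitres, or roughly 5,000 free calcium ions. Assuming a calsequestrin Kd near 0.6 mM, another 44,000 or so are bound. An initial 2.4 pA removes about 7,500 ions per millisecond, so deep depletion within 20 ms is reasonable even as the current declines.

Could four adjacent channels distort this by draining their own neighbourhood? They would need a local dip comparable to the store concentration to throttle release severely. With this diffusion coefficient and thickness, we estimate a dip of roughly a quarter. Spreading the channels across an array only 120 nm wide would relieve just part of that, changing outflow by perhaps 10% and final depletion by a few percentage points.

Next we ask what the dye does besides report. It binds only about 0.07 mM out of nearly 10 mM total calcium, so its buffering is negligible. Its response is nonlinear, though. With a Kd near 0.4 mM, going from 1.0 to 0.15 mM lowers occupancy from 0.71 to 0.27, a fall of about 62%, close to the supposed signal.

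Finally, the closed boundary prevents refilling from the network SR. To undo the depletion, refilling would have to keep pace with a release that does most of its work in about 10 ms. Recovery over many tens to hundreds of milliseconds would soften the minimum but leave it deep.

We can conclude that, in this model, a release of this size removes most of the junctional calcium, leaving about 0.15 mM free and roughly 30% of the total, and that fluorescence understates the fall in free calcium. The 85% is best treated as the upper end for a connected store with these parameters. A measured blink would look shallower still, because the microscope also collects light from undepleted SR.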